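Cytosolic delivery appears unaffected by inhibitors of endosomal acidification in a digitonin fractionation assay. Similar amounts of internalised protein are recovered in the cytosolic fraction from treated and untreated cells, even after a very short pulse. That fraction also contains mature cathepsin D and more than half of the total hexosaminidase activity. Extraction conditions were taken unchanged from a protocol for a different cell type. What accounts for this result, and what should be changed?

Most likely, the digitonin is permeabilising endosomes and lysosomes as well as the plasma membrane. Mature cathepsin D and hexosaminidase are luminal markers, so your cytosolic fraction contains cargo released during extraction. These data cannot tell you whether delivery requires acidification.

1. Titrate digitonin in your cells, trying 0, 5, 10, 25, 50 and 100 µg/mL for five to ten minutes on ice. Fix the cell number, volume and detergent lot, since the amount per cell matters.
2. Choose the lowest dose that releases about 80% of LDH but under about 5% of hexosaminidase, with no detectable mature cathepsin D. Check inhibitor-treated cells too, because swollen endosomes may be more fragile.
3. If markers leak without digitonin, suspect mechanical or osmotic damage. Use fresh cells in isotonic buffer, avoid scraping and vortexing, and pellet at about 500 g before clarifying the supernatant at high speed.
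4. Repeat the time course with a 4 °C binding control, checking inhibition with LysoTracker. Report cytosolic cargo as a percentage of total alongside marker leakage, since true escape may be only a few percent. Co-internalised fluorescent dextran helps reveal early endosome leakage that lysosomal markers miss.

If no dose separates the compartments, try streptolysin O, bound on ice and washed before warming, or use split luciferase complementation in intact cells.

If clean fractions still show no inhibitor effect, compare bafilomycin with ammonium chloride and measure pH with a calibrated probe before calling delivery pH independent. In some cells, though not all, bafilomycin leaves mild acidification that may be enough for escape.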